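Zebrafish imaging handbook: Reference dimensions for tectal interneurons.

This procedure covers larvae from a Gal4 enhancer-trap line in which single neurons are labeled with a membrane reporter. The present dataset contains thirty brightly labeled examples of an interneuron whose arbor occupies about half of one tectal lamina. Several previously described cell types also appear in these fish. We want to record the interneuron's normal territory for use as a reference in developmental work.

1. Treat the territory as provisional. A driver may stunt the cells it labels, which brightness and repetition cannot reveal. The evidence is limited and comes from flies, so check it in your fish.
2. Compare the described types across lines, using arbor width divided by lamina width. Several being shortened only here implicates this line.
3. Label the interneuron with an unrelated driver, keeping reporter, age and protocol constant. Match it by soma and other processes, since width is in question.
4. Record the independently observed territory. Lacking that, mark yours as line-specific and possibly too small.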